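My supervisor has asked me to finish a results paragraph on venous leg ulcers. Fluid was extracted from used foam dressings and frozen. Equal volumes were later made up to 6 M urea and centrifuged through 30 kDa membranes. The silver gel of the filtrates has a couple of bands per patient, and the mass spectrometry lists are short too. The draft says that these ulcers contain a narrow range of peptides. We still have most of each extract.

Signing off that sentence would attribute to the ulcers a scarcity that our buffer may have caused. Urea-only filtration recovers wound peptides badly. The short lists offer no independent support, since they came from the same filtrates as the gel. For now I can write only that this is what urea alone recovered.

What settles it is re-extracting one sample with an additive present before it meets the membrane. I'll set up urea alone, urea with RapiGest at a final 0.05%, and urea with 0.1% trifluoroacetic acid. Dressing extracts vary widely in concentration, so every aliquot should hold 280 µg of protein in 100 µL. To that I add 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4, carrying the relevant additive, and wait half an hour at room temperature.

The mixtures then go onto buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 10,000 g, the speed for dressing material. I'll chase each with 100 µL of its own buffer and combine the two flow-throughs. For the silver stain, I'll load about 22 µL on a 10–20% Tricine gel, with 1 µL of unfiltered extract for reference. Extra bands with either additive would tell me that extraction held us back.

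For identification, I'll add 5 µL of 10% formic acid to 80 µL, clean it on StageTips and submit it undigested for LC-MS/MS. Search settings are nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate. Unique peptides will determine which buffer I use for the remaining patients, as protein numbers can mask an improvement.

One preparation should also go across two filters to check repeatability, and any claim of absence needs replicate preparations and injections. This recipe has only modest evidence behind it and gives no absolute recovery, so the paragraph will quote the gain I actually measure.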